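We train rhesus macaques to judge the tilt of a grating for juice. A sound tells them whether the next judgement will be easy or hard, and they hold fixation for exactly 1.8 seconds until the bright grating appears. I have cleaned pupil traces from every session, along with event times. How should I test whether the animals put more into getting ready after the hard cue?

Compare dilation rates. Preparation probably comes late and the pupil trails it, so average size relative to a pre-cue baseline may show nothing.

Pool both cues and locate the final rise, looking near 700 ms before the grating. Lock that start before comparing conditions. Stop 200 ms after onset instead of the usual 300, because bright gratings provoke constriction. Regress pupil size on time for each session and cue. Steeper slopes suggest greater preparation.

These timings rest on limited human evidence, so verify that your monkeys' ramp stays straight, and stop earlier if constriction intrudes.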